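Dear colleague,

An immunologist would naturally assume that equal concentrations of alpha-1-antitrypsin do equal work. Yet only some preparations make blood cells release something that quiets an inflammatory signal in other cells. The difference probably lies in a thiol group that certain purification methods uncover.

Cell biologists get a similar surprise from antimycin A. One lot of this respiration blocker can halt heart-derived cells that keep dividing in other lots, for reasons unknown. These cases need share no chemistry. In each, the named substance gets credit for something particular to its preparation. That brings me to your plan.

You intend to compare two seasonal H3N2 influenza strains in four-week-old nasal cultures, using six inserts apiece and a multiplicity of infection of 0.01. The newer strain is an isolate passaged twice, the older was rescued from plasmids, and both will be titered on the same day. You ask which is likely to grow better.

In changing strain you also change preparation, and six replicates will reproduce a preparation's quirks as faithfully as six draws from one antimycin vial. Equal titers protect you no more than equal protein concentrations do.

The direction has to come from virology, where the evidence is still slender. A passaged isolate can seem weaker at 0.01 and 0.1 although it holds its own at 0.001, probably because of interfering particles that titration misses. Your newer strain might lose undeservedly.

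Please don't count on 0.01 being low enough. Use three inserts per strain at each of those doses, committing beforehand to 0.001 as the main test. If twelve inserts are all you have, keep 0.001 and 0.1. Should the isolate lose only at the higher dose, provisionally blame its stock, and repeat both doses with an independently prepared one.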